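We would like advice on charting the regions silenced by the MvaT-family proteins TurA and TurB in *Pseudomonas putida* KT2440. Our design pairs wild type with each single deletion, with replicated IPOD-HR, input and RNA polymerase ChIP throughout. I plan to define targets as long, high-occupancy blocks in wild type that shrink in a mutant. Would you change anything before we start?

IPOD-HR scores come from comparing crosslinked DNA collected at a phenol-chloroform interphase with input, and silent DNA is not always enriched there. Some quiet, AT-rich regions overlapping H-NS sites are depleted in at least one *Vibrio cholerae* strain, and Rok-bound regions in *Bacillus subtilis* are reported to score negative too. If any Tur targets behave this way, your definition excludes them from the outset.

Begin by calling wild-type blocks of both signs as separate sets. Then display the negative ones before polymerase subtraction, starting with any known silenced islands. Those that repeat across replicates, are well represented in input and hold little polymerase remain candidates. For the others, a low score should not be read as binding.

Next, fix those boundaries and examine polymerase in each mutant, block by block. An average can hide responders: in *V. cholerae*, only some domains of each sign gain polymerase when *hns* is deleted.

Take blocks of either sign that gain polymerase forward to TurA or TurB ChIP as your proposed targets.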